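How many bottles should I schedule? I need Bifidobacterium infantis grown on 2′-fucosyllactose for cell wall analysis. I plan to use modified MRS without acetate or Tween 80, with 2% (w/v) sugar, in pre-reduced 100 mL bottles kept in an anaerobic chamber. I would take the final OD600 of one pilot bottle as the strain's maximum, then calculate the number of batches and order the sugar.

Best answer: Oxygen is the usual worry with bifidobacterial yield, but pre-reduced bottles in a chamber take care of that.

What I would question is treating the output from a large excess as the maximum. Past a certain point, extra input can reduce the product you want. Chemists preparing an antibody fragment for attachment to a lipid find that harsh reduction gives less of the singly attached product, probably because it opens an additional bond in the protein.

Your excess is sugar and your product is cells. If 2% is beyond the optimum, the pilot will read low, and you will schedule too many bottles while putting too much expensive substrate in each.

Final biomass can indeed drop as 2′-fucosyllactose rises. In this medium, 2% can cost nearly half the yield, although that is known for just one strain and supplier, and remains unexplained. Before booking anything, replace the single pilot with small cultures at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, plus no-sugar and lactose controls. Record biological triplicates for about 72 hours, since a first plateau may be followed by more growth. Look for a peak near 0.6–0.8%, confirm it in your bottles, and calculate the number of batches from that yield.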